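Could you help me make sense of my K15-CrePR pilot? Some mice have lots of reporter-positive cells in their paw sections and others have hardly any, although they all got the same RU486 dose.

My first suspect is uneven RU486 delivery, since the same dose applied is rarely the same dose absorbed. Paw skin is a strong barrier, and mice lick it promptly. If you dose topically, use fresh, fully dissolved drug, pipette a fixed volume onto each paw under isoflurane, and let it dry before waking. Five daily doses help even things out. If you inject, check for precipitate and leakage.

Sampling comes next. Glands cluster in the pads, so a section that misses the coils looks negative. Stain for K8 and score the percentage of K8 cells labeled at several levels through the same pad.

Then consider the mice. Regenotype the low ones for Cre and reporter, and see whether labeling follows litter, sex, age or Cre parent, since transgene expression can vary between families. Uninduced littermates will show whether the high ones are simply leaky.

The quickest way to separate these is to cut deeper levels from both hind paws of a few high and low mice, plus back skin if you have it. Variation between levels points to sampling, and variation between paws to application. Uniformly low animals suggest genotype or expression, especially if directly treated hair follicle bulges are blank too.

If it persists, try systemic dosing, breed from sires whose offspring label well, and compare percentages with the mouse as your replicate.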